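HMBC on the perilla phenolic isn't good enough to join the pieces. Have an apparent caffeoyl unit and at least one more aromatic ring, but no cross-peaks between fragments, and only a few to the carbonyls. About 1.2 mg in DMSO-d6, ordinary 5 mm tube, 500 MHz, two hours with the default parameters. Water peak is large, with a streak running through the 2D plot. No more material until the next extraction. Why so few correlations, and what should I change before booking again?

My best bet is too little signal, made worse by the water. Two hours is short for 1.2 mg in a standard tube, and the correlations between fragments are often the weakest. Check the caffeoyl doublet near 7.5 ppm, which should correlate strongly with its carbonyl near 166 ppm and with ring carbons. If those peaks barely clear the noise, you can't expect the links yet.

I'd address the causes in this order:

- Sensitivity is too low. Use 0.18 mL in a 3 mm tube on a cryoprobe, or about 0.28 mL in a DMSO-matched Shigemi tube. Book overnight: 128 scans, 256 increments and a 1.5 second delay take about 16 hours, nearly tripling signal-to-noise through time alone.
- Water is limiting receiver gain and probably causing the streak, if it lies near 3.3 ppm. Dilute with water, freeze-dry thoroughly and redissolve in DMSO-d6 from a fresh ampoule. If you'd rather not risk handling losses, use presaturation. Keep spinning off.
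- The couplings are too small for the default, usually 8 Hz. If correlations within fragments are strong but links remain absent, run a second HMBC at 4 to 5 Hz.
- Broad proton signals are decaying during the transfer delay. If the solvent line is also broad, reshim. Otherwise, try 35 to 40 °C and stay at 8 Hz, since longer delays lose more signal.

Before the long run, take a proton spectrum to check for degradation, tune both channels and make sure the carbon window reaches 200 ppm.

Look especially for an oxygenated CH near 5 ppm correlating with the caffeoyl carbonyl, which would establish an ester link. Compare your shifts with rosmarinic acid in DMSO-d6 now, since it is a major perilla phenolic and could save you the booking.

If it looks like a larger, salvianolic-type acid, check the proton count against an accurate-mass formula, allowing for OH and COOH. The CH signals beside an aryl ether link can broaden out of sight in DMSO-d6 while the rest stay sharp. If you're short, add a few microlitres of D2O and recount, then try HSQC and HMBC near 55 °C if needed, before deciding ring substitution.

If the pieces still won't join, run ROESY with 300 ms mixing and get accurate-mass MS/MS on a few micrograms. A diaryl ether link may give no useful HMBC correlation however long you acquire.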